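If you attack the very thing you mean to detect, must its signal disappear? Consider basement membranes, the protein sheets beneath tissues. We dissolve them with collagenase for mass spectrometry, making collagen fragments that ordinary searches miss. Still, collagen IV ranks among the strongest signals, probably thanks to end domains that resist the enzyme.

Or take DNA released from tuberculosis cultures with alkali. The strands should come apart, and the library-making enzyme needs them together. Yet some such extracts, once purified, sequence about as well as conventional ones, for unknown reasons. Each time, a sound argument about damage gives a poor forecast of detection.

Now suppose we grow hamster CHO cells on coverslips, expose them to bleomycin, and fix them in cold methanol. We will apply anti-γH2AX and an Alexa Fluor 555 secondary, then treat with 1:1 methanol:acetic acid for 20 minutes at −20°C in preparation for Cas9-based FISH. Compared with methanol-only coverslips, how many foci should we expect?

Notice that the destructive step falls between making a signal and reading it. In that position, whatever is abundant or well anchored often does better than we guess. The acid takes the place of collagenase, and the deposited antibodies could be our resistant ends. Predict blank nuclei, and you may abandon a perfectly good experiment.

The analogy can't give us a number, but human U2OS cells offer a guide. There, acid applied before antibodies removes most histone staining. Applied afterwards, it can leave counts about unchanged without any crosslinker, perhaps by precipitating the antibodies where they sit. Contrast may fall to a third, and measured colocalization can slip too.

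So tentatively expect similar counts, possibly less distinct. Hamster cells are an extrapolation, and not every lab gets this result. Compare methanol alone, acid first and acid last across several doses. Acid last should reproduce the methanol curve, including its low end.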